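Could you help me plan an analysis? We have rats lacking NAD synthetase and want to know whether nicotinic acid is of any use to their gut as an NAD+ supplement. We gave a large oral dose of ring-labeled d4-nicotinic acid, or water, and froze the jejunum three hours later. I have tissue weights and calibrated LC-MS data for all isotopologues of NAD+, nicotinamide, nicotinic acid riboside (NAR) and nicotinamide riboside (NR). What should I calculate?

Most people would count labeled NAD+, but that could miss nearly your whole response. The enzyme BST1 can replace NAR's labeled base with the rat's own nicotinamide, making unlabeled NR, which becomes NAD+ without synthetase.

Instead, sum M+0 through M+4 per gram. Calculate dosed minus water means, with confidence intervals, for total and unlabeled NAD+. The total tells you whether the supplement worked. A matching unlabeled gain, alongside increased labeled NAR and unlabeled NR, points to base exchange. The evidence comes from a few mice, so check those intermediates in your rats.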